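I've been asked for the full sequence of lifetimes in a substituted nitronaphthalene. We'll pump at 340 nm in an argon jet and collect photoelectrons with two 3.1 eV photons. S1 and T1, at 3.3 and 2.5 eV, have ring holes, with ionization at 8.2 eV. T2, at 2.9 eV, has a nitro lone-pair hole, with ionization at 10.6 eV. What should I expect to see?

I'm trusting a single readout to cover three variants. Success with two says little about a third that lacks whatever the readout depends on, and its silence will look like absence. Cell biologists face this with antithrombin, which binds only some of the sugar motifs carrying a certain sulfate. Binding can vanish while most of that sulfate remains.

My readout depends on reaching a cation with the same hole as the excited state. S1 needs 4.9 eV and T1 needs 5.7, both within my 6.2. T2 needs 7.7. So unless T1's band is distinct enough to reveal a delayed rise, I'll probably get a respectable two-state fit, and be tempted to say that T2 drains as soon as it fills.

Yet it could be the slow step and simply be out of reach. Seeing the singlet is no reassurance, since it has a different hole. This is an inference from orbitals, so I need to test it. I'll recalculate each gap at the excited state's geometry, then run broadband transient absorption in cyclohexane at 340 nm, sampling the first few picoseconds densely. Matching decay and rise would support a populated intermediate. For its gas-phase lifetime, I'll request an extreme-ultraviolet probe and look near 7.7 eV binding energy.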